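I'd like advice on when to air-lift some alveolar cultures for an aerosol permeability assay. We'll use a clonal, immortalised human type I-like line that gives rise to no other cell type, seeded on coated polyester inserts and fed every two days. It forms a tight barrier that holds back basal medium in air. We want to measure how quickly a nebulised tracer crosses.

Flooding from below would be the usual fear, but your line's tight barrier answers that.

Choosing a lift date means ending one growth environment, and that is costly when a second population is still building up and prefers it. In primary fetal alveolar cultures, HTII-280+ type II cells accumulate on the first sheet after it closes, and do so better under medium. Those cultures therefore get 7–14 days submerged before a similar period in air.

For that loss to occur, there must be a later population to lose. Your line produces only the cells that form the sheet, so waiting can't add any type II cells.

Lift at confluence in the ordinary way. Remove the apical medium, keep feeding from below every two days, and apply the tracer once electrical resistance has stabilised.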